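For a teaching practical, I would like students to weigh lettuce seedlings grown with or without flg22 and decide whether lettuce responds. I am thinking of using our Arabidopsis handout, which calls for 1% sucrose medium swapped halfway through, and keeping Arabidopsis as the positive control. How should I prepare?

Most people would simply change the seeds and trust the positive control, but that checks only the peptide. In breadseed poppy, refreshed sucrose medium usually hides a response that appears as roughly 25% inhibition in sucrose-free, unrefreshed medium. Whether lettuce does this is unknown.

Before the class, run your handout's protocol beside a version with neither sucrose nor a swap, since either change might matter. Give each version flg22 and water groups, compare weights within each, and repeat. Teach with whichever gives reproducible inhibition, and never declare lettuce insensitive from the handout's version alone.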